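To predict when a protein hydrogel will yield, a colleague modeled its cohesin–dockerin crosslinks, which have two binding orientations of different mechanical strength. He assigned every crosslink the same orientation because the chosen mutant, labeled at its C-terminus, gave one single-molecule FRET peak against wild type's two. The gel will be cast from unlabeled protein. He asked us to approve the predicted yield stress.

The FRET sample carried a dye that the gel will lack. Terminal dyes can selectively destabilize an orientation, so a minor mutation appears to remove it although labeled wild type retains both. Most of the gel's crosslinks could thus have the strength he left out.

Before we approve, he should pull on labeled and unlabeled mutant complexes under identical conditions, classify whole traces by orientation and rerun the model with the unlabeled fractions. He should also vary contact time, since brief encounters may not represent an aged gel.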